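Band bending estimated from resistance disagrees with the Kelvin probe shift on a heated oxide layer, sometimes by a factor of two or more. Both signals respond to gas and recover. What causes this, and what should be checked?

Most likely both are right, because resistance senses barriers along the current path, while the probe senses the outer surface, including dipoles. Check these in order:

1. Water and other adsorbates change the electron affinity. Repeat with oxygen steps in dry gas, where agreement usually improves.
2. The conversion may not apply. Plot the work function change against kT ln(R/R0). A straight line with a slope magnitude near two is expected for accumulation layers, including many p-type oxides, while fully depleted grains need a different model.
3. Contacts or substrate leakage can compress the resistance response. Try four-wire measurements and a bare substrate.
4. The tip may respond to gas. Repeat on gold at the same temperature.

If the mismatch persists, use the dry oxygen slope as your calibration, provided that plot is straight and reversible. Departures then suggest affinity changes if the bulk is unchanged. On flame-made, undoped γ-WO3 the plot can double back, possibly because molecularly adsorbed oxygen adds dipoles. If yours does, fit an analyte series at constant oxygen instead, though its slope may include dipoles too.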